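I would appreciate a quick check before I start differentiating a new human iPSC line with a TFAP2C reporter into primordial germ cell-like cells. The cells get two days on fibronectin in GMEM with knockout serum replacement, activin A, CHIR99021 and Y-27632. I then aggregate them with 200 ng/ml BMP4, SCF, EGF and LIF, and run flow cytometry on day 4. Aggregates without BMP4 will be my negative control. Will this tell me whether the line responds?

Yes, go ahead. BMP4-free aggregates can be a productive condition when preinduction has already supplied BMP4 with a WNT agonist, because further BMP4 then suppresses induction in some lines. Your preinduction contains no BMP4, so the aggregate medium provides the first dose and is needed to specify germ cells.

Keep 200 ng/ml and run your negative control alongside it, expecting few or no positive cells there. Check background fluorescence with reporter-free cells, record the positive percentage and number per aggregate, and confirm SOX17 and NANOS3 expression in the sorted population.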